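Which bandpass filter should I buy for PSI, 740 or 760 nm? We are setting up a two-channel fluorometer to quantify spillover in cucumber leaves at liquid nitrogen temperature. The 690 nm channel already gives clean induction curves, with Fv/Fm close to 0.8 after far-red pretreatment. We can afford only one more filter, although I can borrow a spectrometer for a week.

People usually pick 740 nm for brightness, or 760 nm to get past PSII's vibronic sideband, and then treat the signal as pure PSI. Both choices admit PSII light that masquerades as spillover. In a frozen leaf, PSII trails off more slowly than the PSI band, and at 760 nm it may supply a tenth to a fifth of Fm.

Borrow the spectrometer before ordering. On replicate fresh discs, obtain the Fm spectrum and R = Fv/Fm at 690, 730, 740, 750, 760, 770 and 780 nm. Buy the filter that matches the smallest R. If you must order blind, choose 750 nm, though that default rests on only a few species.

The same scan tells you how much PSII light the filter will still pass. Model its fraction as γ(λ) = (a + bλ)/Fm(λ), then adjust a, b and RI by least squares until γR690 + (1 − γ)RI matches R over 730–780 nm. RI represents uncontaminated PSI and must come out below every measured R.

Your spillover fraction is then (R/R690 − γ)/(1 − γ). Quote its range for γ between 0 and 0.20, and rescan if you change species or pretreatment.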